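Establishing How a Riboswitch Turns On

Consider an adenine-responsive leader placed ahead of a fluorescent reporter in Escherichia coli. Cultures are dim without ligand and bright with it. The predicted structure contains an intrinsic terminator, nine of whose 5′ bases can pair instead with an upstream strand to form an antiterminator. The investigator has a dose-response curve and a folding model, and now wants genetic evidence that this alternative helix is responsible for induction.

A fully paired hairpin is not necessarily a working terminator. Exchanging partners across the stem, called flipping, breaks the antiterminator while conserving the terminator's complementarity, GC content and U-tract. Yet as few as four flips at the loop end can cause enough readthrough to turn the expected off mutant on. Flipping all nine pairs therefore risks a misleading answer.

Instead, make two cumulative series, advancing one pair at a time from opposite ends of the shared segment. Assay each switch with and without adenine. For every mutant and the wild type, also assay a companion lacking the aptamer and upstream antiterminator strand. Its readthrough is (F − B)/(C − B), where F is companion fluorescence, B is cellular background, and C is the signal from a matched terminator-free reporter.

Only mutants with nearly wild-type readthrough test the model. The smallest of these that stay off in both conditions support it, especially when both series agree. A bright mutant with a leaky companion shows only terminator damage.

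The usable window may be just two or three flips. Because this estimate derives from a single terminator, the companions must establish it for each new switch.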